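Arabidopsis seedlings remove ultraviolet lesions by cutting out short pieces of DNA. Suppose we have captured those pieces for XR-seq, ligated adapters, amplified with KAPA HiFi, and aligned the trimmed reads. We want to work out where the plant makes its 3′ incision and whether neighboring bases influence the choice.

The usual approach equates read ends with incisions, which wrongly assumes that only ligated fragments amplify. Consider two routes to a read.

A ligated fragment is trimmed at its true end. Absent any cutting preference, its next three genomic bases match the adapter's first three with probability p = f1 × f2 × f3, where each f is that base's background frequency.

An unligated fragment can amplify when the primer binds an internal stretch resembling the adapter's start. Trimming removes that stretch, so this read is shorter, ends nearer the lesion, and typically has a matching flank.

If a fraction m of reads at one length are truncated at such three-base matches, the matching fraction is approximately q = m + (1 − m)p. Therefore, calculate q/p at each length using strand-oriented flanks. Values well above one, mainly in short reads, suggest mispriming.

In that case, discard matching reads at all lengths, since their original ends are unrecoverable. This also sacrifices a fraction p of genuine cuts, around 1–2%, so exclude matching background sites as well.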